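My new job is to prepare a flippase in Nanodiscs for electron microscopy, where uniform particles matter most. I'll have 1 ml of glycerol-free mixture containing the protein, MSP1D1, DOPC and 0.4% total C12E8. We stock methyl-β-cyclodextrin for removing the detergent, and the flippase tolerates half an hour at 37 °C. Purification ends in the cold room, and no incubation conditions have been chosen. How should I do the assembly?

Two things have to happen together here: a supporting agent must leave, and the material it supported must find a new arrangement. My way of removing it is fast. In such a pairing, cooling may slow the rearrangement until it can't keep up, leaving an assortment of products even though nothing has frozen.

For me, the support is C12E8 and the rearrangement is lipid exchange. A mismatch between them is probably why empty discs made with cyclodextrin are fewer and more varied at low temperature. I can't put a number on that for loaded discs. Still, simply carrying on in the cold room would risk the uniformity I need, and I might mistake a poor reconstitution for an unruly protein.

DOPC's subzero phase transition is therefore no licence to assemble cold. The useful temperature is an empirical matter, and for this system it is about 30 °C. Going to 40 °C adds little and risks denaturation, while lingering at 20 °C gains nothing.

At 18.6 mM per percent, I have 7.4 mM detergent, so I need 7.4 µmol of cyclodextrin. After 5 minutes of prewarming at 30 °C, I'll add it all, mix at once and leave the tube warm for 15 minutes, comfortably within the flippase's tolerance. Then it goes to 4 °C for 20 minutes at 100,000 × g and a detergent-free sizing run.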